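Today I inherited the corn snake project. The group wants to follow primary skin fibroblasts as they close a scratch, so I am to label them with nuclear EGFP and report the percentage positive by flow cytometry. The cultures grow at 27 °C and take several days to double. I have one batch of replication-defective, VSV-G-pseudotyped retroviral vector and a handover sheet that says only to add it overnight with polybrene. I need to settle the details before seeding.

The sheet leaves out which incubator to use, and that may matter most. I would naturally reach for the 27 °C one, but a mammalian vector is likely to work poorly there. Sea turtle fibroblasts take up genes better during a night at 37 °C and recover afterwards. I cannot assume snake cells will, so I need a pilot.

At biosafety level 2, I will infect replicate wells at 27, 30 and 37 °C, all about 40% confluent. Each well of the six-well plates gets 2 mL of half filtered supernatant and half complete medium, with 4 µg/mL polybrene, for 16 hours. Every temperature also gets vector-free wells with and without polybrene, so I can tell heat injury from chemical injury. Afterwards, everything receives fresh medium and goes back to 27 °C.

I will measure on days three and six, and choose the condition with the most living green cells that divide again. If 37 °C damages them, I will cut the hours or settle for 30 °C.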